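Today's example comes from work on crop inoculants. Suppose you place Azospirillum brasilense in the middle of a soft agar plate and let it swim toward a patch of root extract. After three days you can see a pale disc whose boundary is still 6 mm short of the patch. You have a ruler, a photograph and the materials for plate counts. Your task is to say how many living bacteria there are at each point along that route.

You might give the boundary the density of barely turbid broth and draw a steep exponential decline. Both assumptions can fail, because thin, cloudy agar hides cells and swimmers may travel ahead without multiplying enough to show. With Bradyrhizobium, transparent agar 4 mm out can carry around 10⁷ CFU/ml, a hundred times that prediction, and gaps between colonies around 10⁸. Those numbers may not hold for Azospirillum, so you must measure its profile.

Start beyond the patch and sample inward at measured distances, finishing with the boundary and centre. Disperse 100 µl of agar in 900 µl of diluent by vortexing for 30 seconds, shaking for 10 minutes and vortexing again. Spot three 20 µl drops per dilution, covering 10⁻² to 10⁻⁶ even where you see nothing, and continuing to 10⁻⁸ where you see growth. Divide colonies by plated millilitres times total dilution, remembering the first tenfold step.

Keep extending your pilot outward until you hit the detection limit. For a blank, use a plate you never inoculated.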